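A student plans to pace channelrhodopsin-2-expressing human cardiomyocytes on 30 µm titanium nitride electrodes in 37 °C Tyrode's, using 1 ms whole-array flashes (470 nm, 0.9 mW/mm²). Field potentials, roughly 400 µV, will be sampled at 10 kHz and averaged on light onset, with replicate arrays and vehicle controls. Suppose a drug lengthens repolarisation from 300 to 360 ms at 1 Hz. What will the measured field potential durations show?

Light falling on an electrode or its tracks can produce a photoelectric or photothermal voltage. Because this is locked to the flash, averaging on light onset preserves it just as it preserves the cellular signal. Nor is it guaranteed to cancel between conditions: the drug moves the repolarisation wave, so the same artefact tail would lie under a different part of each waveform.

To bias the duration, however, the artefact would have to hide the depolarisation spike or remain comparable to the repolarisation wave, roughly tens of microvolts, some 300 ms later. Titanium nitride is a metallic conductor with a large interfacial capacitance, and a 1 ms flash at 0.9 mW/mm² delivers less than a nanojoule to each 30 µm electrode. Any transient should be small and confined to roughly the first few milliseconds. Even if it blurred the start of a 400 µV spike, the timing error would be a few milliseconds against a 60 ms effect. Flashing a cell-free array would confirm its size.

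The delay between flash and excitation could also differ between drug and vehicle if the drug alters excitability. This would enter the result if duration were measured from light onset, but the difference should again be only a few milliseconds, and measuring from the depolarisation spike removes it. Provided each flash captures a beat, pacing also eliminates the rate differences that confound spontaneously beating cultures. A 360 ms response leaves ample recovery time in a 1,000 ms cycle.

The measured field potential duration should therefore rise from about 300 to about 360 ms, an increase of roughly 60 ms or 20%, while vehicle controls stay near baseline. Any light artefact should appear as a brief, unchanged deflection at the start of the trace, and no rate correction is needed.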